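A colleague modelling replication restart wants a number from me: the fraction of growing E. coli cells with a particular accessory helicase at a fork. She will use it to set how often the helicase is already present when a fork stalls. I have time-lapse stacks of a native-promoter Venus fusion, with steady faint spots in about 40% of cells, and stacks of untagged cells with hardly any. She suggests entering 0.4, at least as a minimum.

I cannot offer 0.4 even as a minimum. Venus attached to nothing can look stationary in around 30% of cells, and untagged cells do not reveal this. Her parameter could be mostly background. The cause is unclear and other labs' findings are mixed, so I have to measure it here.

First, and most important, I will delete the helicase coding sequence from the fusion, preserving its transcription and translation signals, and compare brightness and growth. A value borrowed from another promoter will not do.

Second, I will calibrate with tagged DnaX and HolD, at three or four copies per fork, and single-copy HolA. The lowest copy number that clears background sets my detection limit.

Third, I will image washed stationary-phase cells in salts, verify that they are not growing, and check that the replisome standards drop to background. I will avoid temperature-sensitive mutants because heat alone can reduce foci.

Fourth, I will score stable and transient spots separately, with one rule, across independent experiments. With f as the fusion's stable fraction and b as that of Venus alone, the specific fraction is roughly (f − b)/(1 − b), assuming real and background spots arise independently. If b were 0.30, her 0.40 would become about 0.14. If b were 0.37, the gap would lie within ordinary replicate scatter. Midcell or quarter-cell positions would not save it, since chance agreement is window length divided by nucleoid length, which can be most spots.

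Fifth, I will call the excess replication-associated only if the growing fusion beats both Venus alone and the non-replicating cells. An excess surviving without replication could be slow diffusion or nonspecific DNA binding.

If both tests pass, she gets the corrected fraction, labelled as detectable binding, with its spread. If there is no excess, she gets the detection limit, and her model should still allow fewer copies, short visits or binding at a minority of forks.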